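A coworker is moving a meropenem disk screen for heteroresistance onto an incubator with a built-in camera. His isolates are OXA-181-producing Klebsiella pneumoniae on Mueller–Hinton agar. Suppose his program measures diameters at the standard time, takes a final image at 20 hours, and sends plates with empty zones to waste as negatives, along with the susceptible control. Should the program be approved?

The diameter step is sound, but the discard rule can lose positives. These bacteria can produce in-zone colonies that are invisible at 20 hours and evident by 40, and the camera records only what has appeared so far.

Empty zones should trigger an "undetermined" flag and continued incubation. New colonies should trigger "presumptive positive," however clean the control, because a picture cannot tell a resistant subpopulation from ordinary survivors growing where the isolate's enzyme may have removed the drug. Approve the program once it retains clear plates and controls for a 40-hour image.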